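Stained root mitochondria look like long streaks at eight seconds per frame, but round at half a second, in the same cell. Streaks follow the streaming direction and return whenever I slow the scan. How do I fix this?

The streaks are almost certainly motion artefacts. Streaming mitochondria can travel several micrometres per second, so a slow scan catches the same one on successive lines and draws it out. The round shapes are closer to the truth.

Stay at half a second per frame or faster. Crop to a strip around the cell, use bidirectional scanning, turn off averaging, and keep pixels near 100 nm. If the image is too noisy, open the pinhole to about 1.5 Airy units or raise the laser slightly. Avoid averaging frames or measuring projections of slow stacks, since both bring the distortion back.

To check that you are fast enough, halve the frame time again and compare lengths in the same cell. If they stop shrinking, keep those settings for every sample. Stationary mitochondria make a handy internal control because they should look the same at any speed.

If the fastest ones still smear, use a resonant scanner or a spinning disk with exposures of 20 to 50 ms. Failing that, about 2 µM latrunculin B for 30 minutes should largely stop streaming, but it can alter shape and clustering, so compare it with fast images of untreated roots. When comparing genotypes, be especially careful, because faster streaming can masquerade as longer mitochondria.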